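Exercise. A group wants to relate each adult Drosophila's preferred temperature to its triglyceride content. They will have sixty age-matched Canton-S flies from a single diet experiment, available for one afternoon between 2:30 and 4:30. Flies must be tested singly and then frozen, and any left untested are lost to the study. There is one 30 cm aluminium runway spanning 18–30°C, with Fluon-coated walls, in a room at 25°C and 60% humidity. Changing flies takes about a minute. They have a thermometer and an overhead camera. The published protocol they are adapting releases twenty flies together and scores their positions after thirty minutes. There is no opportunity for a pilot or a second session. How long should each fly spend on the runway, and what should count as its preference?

The session lasts 120 minutes and each change costs one. Testing all sixty flies allows one minute apiece, five-minute trials allow twenty flies, and the published thirty minutes allows only three or four. The useful duration depends on how quickly a fly reveals a preference.

The gradient is 0.4°C per centimetre. A fly walking at about a centimetre per second can cross it in half a minute, and its tiny body follows local temperature within seconds. Sensing is therefore fast, but a freshly transferred fly is likely to run and attempt escape for a minute or two. One-minute trials would mostly measure release position and agitation, which could themselves vary with fat stores.

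After settling, a fly might provide a roughly independent position every half minute or minute. Three usable minutes would then give several samples, roughly halving the noise of a single position. Extending trials to nine minutes would improve each estimate further but leave only twelve flies, probably losing more information than it gains. The published thirty minutes lets a group settle for one snapshot, whereas the camera can average over time.

Starvation and drying should be negligible in a few minutes at 60% humidity. The cold end will slow flies somewhat, but 18°C should not immobilise them. Daily drift in preference over two hours is probably small beside the measurement noise, and the Fluon should keep flies on the surface that sets their temperature.

I would give each fly five minutes, release it at the centre, and freeze it immediately afterwards, accepting about twenty flies and losing the rest. Its preference would be the median temperature at its tracked positions during the last three minutes, including pauses. Beforehand, I would map surface temperature along the equilibrated runway with the thermometer. I am fairly confident this beats either extreme, though the settling time is an estimate. Twenty flies will reliably reveal only a correlation of about 0.6 or more, so a null result would say little.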